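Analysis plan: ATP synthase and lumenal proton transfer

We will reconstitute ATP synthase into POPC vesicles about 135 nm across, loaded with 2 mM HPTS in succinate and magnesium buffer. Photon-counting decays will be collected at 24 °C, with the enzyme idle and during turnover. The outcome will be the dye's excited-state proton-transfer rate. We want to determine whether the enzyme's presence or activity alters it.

The reference will be the rate measured in identically loaded, protein-free vesicles. Trapping alone lowers the apparent rate to roughly half the bulk 9 ns⁻¹, so a comparison with the bulk figure would credit the enzyme with an encapsulation effect.

Every preparation will pass through a Sephadex G-25 NAP-10 column after any reconstitution, because fast-decaying external dye conceals the slowdown. We will excite at 400 nm, collect at 470 nm, and fit the initial decay with the instrument response included. The rate will float from a provisional guess of 5 ns⁻¹.

Idle-enzyme vesicles will be compared with the reference, from which they may already differ slightly. Activity will be assessed by comparing turnover with the idle state. We expect essentially no change on activation, and will draw no conclusion about surface protons from that. An interfacial question would require 1 mol% membrane-tethered C12-HPTS.

Whether the bilayer or the enclosed solution produces the slowdown is unsettled and does not affect this design. All protein effects will be reported against the filtered, protein-free reference.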